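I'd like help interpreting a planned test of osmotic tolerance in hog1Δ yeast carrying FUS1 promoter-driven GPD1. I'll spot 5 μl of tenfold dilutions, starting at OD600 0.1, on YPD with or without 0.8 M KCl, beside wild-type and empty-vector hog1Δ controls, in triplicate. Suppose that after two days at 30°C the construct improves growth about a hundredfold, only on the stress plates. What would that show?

Let's start with why a mating promoter would respond on these plates. Normally, osmotic stress activates Hog1, which raises glycerol production and also prevents the signal from spilling into the mating pathway. When we delete HOG1, signal from the Sho1 branch passes through Ste11 and Ste7 to Kss1 and Fus3, activating Ste12 and hence FUS1. In the usual haploid background, then, our construct turns that crosstalk into stress-induced GPD1 expression, with no pheromone needed. More Gpd1 means more glycerol to restore cell volume.

Now we should ask whether KCl is testing osmotic tolerance or something ionic. For ions to change our reading, the construct would have to relieve potassium or chloride toxicity enough to gain two dilution steps. But yeast tolerates potassium well, unlike sodium or lithium, and 0.8 M KCl, at roughly 1.5 osmolar, is predominantly an osmotic challenge. We have also added an enzyme for making an osmolyte, with no direct role in ion export. Both mutant strains face the same salt, so a potassium-specific explanation is unlikely.

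Could the construct simply make healthier cells, or could we have spotted more of them? We would need about a hundredfold advantage, and that would be obvious on plain YPD. Equal growth there, together with the empty-vector comparison, takes care of this.

So we would conclude that FUS1 promoter-driven GPD1 substantially restores osmotic tolerance without Hog1, most likely because crosstalk drives glycerol accumulation. That supports inadequate glycerol production as a major cause of the mutant's sensitivity. The wild-type spots tell us whether rescue is partial or nearly complete, and we should read the hundredfold figure as about two dilution steps of growth, rather than a precise survival ratio. If we later want to demonstrate the route directly, we can measure intracellular glycerol and check that deleting STE11 or STE12 removes the rescue.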